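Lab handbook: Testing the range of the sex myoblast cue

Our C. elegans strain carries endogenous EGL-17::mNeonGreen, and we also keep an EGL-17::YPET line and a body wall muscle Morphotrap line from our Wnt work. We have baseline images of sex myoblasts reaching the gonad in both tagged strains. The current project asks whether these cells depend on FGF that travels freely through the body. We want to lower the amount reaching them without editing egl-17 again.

Use the ligand's receptor as a sink. Our Morphotrap works for Wnt but fails to capture EGL-17::YPET visibly, for unknown reasons, so normal migration in that cross would tell you nothing about dispersal.

1. Choose EGL-15(5A), because this isoform binds EGL-17. The 5B isoform serves LET-756.
2. Build Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. Body wall muscle is nearby and normally accumulates no ligand, and the separately translated marker outlines it.
3. Insert one copy at a safe harbour with Cas9 and a self-excising cassette. Cross in EGL-17::mNeonGreen and Phlh-8>2x mTurquoise2::PH, which outlines the myoblasts for measurement.
4. Confirm capture by spinning disk, since every later conclusion depends on it. Muscles near the source should collect ligand only in sink animals. Subtract a background channel (445 nm excitation, emission near 642 nm) to remove gut autofluorescence. Repeat this check if you change tags.
5. Inspect the muscles, because an intact receptor could signal or bind other ligands.
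6. Score both myoblasts after migration should have ended, staging by gonad or vulva. Normal cells centre over the uterine cells and P6.p. Expect about half to be misplaced, usually too far posterior and occasionally dorsally or ventrally. Depletion is partial, and a little ligand can suffice.
7. Measure ligand within myoblast outlines in z-projections, preferably with a photon-counting camera. Include only correctly positioned cells from both genotypes, because distance from the source also affects uptake.
8. Compare matched stages with a Mann–Whitney test. Expect lower signal at both the one-cell and eight-cell stages, even though these cells migrated successfully.

This protocol covers larvae, so assess adult muscle patterning separately. It does not suit ligands passed only through cell contacts. If the project later needs dispersal abolished and permits another edit, tether EGL-17 to the membrane, which gives fully penetrant defects.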